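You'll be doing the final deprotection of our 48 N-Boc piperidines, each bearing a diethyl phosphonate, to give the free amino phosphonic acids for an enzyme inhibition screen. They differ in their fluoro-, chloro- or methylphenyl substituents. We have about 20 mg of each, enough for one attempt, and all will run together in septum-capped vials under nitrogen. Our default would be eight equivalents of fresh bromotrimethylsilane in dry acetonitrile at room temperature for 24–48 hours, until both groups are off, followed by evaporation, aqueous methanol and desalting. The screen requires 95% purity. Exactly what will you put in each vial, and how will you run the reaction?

Assuming a molecular weight near 400, each vial holds about 0.05 mmol, so eight equivalents of bromotrimethylsilane is about 53 µL. That covers both ethyl esters and the Boc group, and the aryl substituents and carbon–phosphorus bond should be untouched.

The ethyl groups, however, become two equivalents of bromoethane, which stays in a capped vial at about 0.2 M in 0.5 mL of solvent. Meanwhile, Boc cleavage exposes a secondary amine, and a day or two in acetonitrile suits N-alkylation well. The nitrogen is protected while it remains a silyl carbamate or is protonated, but fresh reagent in dry solvent contains little HBr, and the tert-butyl group can leave as its bromide without supplying a proton. Full protonation is therefore not assured. I cannot predict how much N-ethyl product would form, but about 5% would fail your specification, and desalting would not remove so similar a zwitterion.

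Adding base would favor alkylation, while sweeping out bromoethane would also strip the volatile reagent. Removing Boc first with acid avoids both problems, since the amine is already a salt when the bromoethane appears. It also removes the tert-butyl fragments before they can react with acetonitrile. Any early phosphonate cleavage only leads toward the desired product, and staying in one vial avoids transfer losses.

I will therefore add 0.5 mL of 4 M HCl in dioxane to each vial, stir at room temperature for about an hour with venting, then evaporate and dry thoroughly under vacuum. Each hydrochloride will receive 0.5 mL of dry acetonitrile and 53 µL of bromotrimethylsilane under nitrogen, with no base. I will stir for 24–48 hours, until LC-MS of tiny quenched samples shows no monoethyl ester, since poorly soluble salts may lag. Evaporation, aqueous methanol and desalting then follow as planned. With only one attempt, the risk of irreversible N-ethylation justifies taking the Boc off first.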